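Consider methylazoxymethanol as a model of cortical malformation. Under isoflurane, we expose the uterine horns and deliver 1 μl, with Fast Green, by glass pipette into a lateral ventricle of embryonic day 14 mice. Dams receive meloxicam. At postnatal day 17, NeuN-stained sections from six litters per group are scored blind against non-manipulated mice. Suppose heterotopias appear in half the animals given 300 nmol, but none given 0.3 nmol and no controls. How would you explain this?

We would explain the heterotopias as a dose-dependent effect of methylazoxymethanol on the developing cortex, with 300 nmol sufficient to disrupt neuronal positioning and 0.3 nmol too little to do so detectably.

Methylazoxymethanol breaks down to a reactive species that methylates DNA, and dividing cells are especially vulnerable. Delivered into the ventricle, it directly reaches the progenitors lining that cavity. At embryonic day 14, these include the radial glia that both generate neurons for the middle and upper cortical layers and provide the fibres along which those neurons migrate. Damage to this population can break up the ventricular lining and the migratory scaffold, leaving groups of neurons stranded in the wrong place. They mature there and appear as ectopic NeuN-positive clusters at postnatal day 17.

Because our controls were not manipulated, we might ask whether the procedure itself was responsible, since puncturing an embryonic cortex can displace neurons. However, the 0.3 nmol animals underwent the same anaesthesia, uterine exposure, puncture and 1 μl injection with Fast Green, and their dams received the same meloxicam. If those steps caused heterotopias in anything approaching half of the animals, we would have seen them in that group too. Blind scoring found none across six litters, so the procedure does not account for the result.

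The thousandfold difference in dose readily explains the contrast between the injected groups. At the low dose, DNA damage is probably slight enough to be repaired, or the few lost cells replaced. At the high dose, modest differences in embryonic stage, leakage from the ventricle and capacity for repair could determine which animals develop a visible lesion. We therefore conclude that 300 nmol produces heterotopias with about 50% penetrance under these conditions, and that the threshold for a detectable effect lies somewhere between the two doses.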